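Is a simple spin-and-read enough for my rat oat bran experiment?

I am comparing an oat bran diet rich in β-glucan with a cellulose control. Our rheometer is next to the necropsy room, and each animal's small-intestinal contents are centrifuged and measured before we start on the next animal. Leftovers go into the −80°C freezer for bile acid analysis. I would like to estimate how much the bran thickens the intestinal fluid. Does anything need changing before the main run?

Keep measuring each sample right after collection, because that is what brings your values closest to those in the rat. Your plan is sound.

Spin-and-read becomes unreliable when digesta containing β-glucan is frozen before measurement. The thickening can then all but vanish, probably through polymer aggregation, and you would compare unheated portions with portions given 10 minutes at 80°C in all groups. In your workflow only the leftovers reach the freezer, so you have no reason to add heating.

For the main run, proceed as follows.

1. Alternate or randomize the diets through the session, and standardize the time since feeding, which affects what is in the intestine.
2. Empty the same segment from every rat without rinsing, since added liquid would lower the viscosity. Mix the contents in a capped tube.
3. Centrifuge at one setting, for example 12,000 × g for 10 minutes, and draw off the liquid without disturbing the pellet.
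4. Load it promptly and let it reach the set temperature. For your question, 37°C is appropriate, and it will give lower numbers than room temperature would.
5. Use a common shear rate throughout, and confirm that the torque stays within the instrument's working range.
6. Express the effect as oat bran viscosity minus cellulose viscosity, with a confidence interval. If the scatter grows with the mean, work with logarithms and give a ratio.

In your methods, state the temperature, shear rate and delay from collection to reading. Call the outcome supernatant viscosity, because any contribution from bran particles is removed with the pellet. If the groups turn out similar, you can report that as your finding, within the precision of your estimate.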